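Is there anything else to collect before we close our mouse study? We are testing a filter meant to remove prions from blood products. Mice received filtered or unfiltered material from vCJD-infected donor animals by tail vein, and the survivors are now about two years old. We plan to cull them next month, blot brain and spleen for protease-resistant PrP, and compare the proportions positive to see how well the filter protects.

Best answer: Yes, take the entire spinal cord with dorsal roots from every mouse, however healthy it looks. After intravenous blood exposure, abnormal PrP may show only on cord immunohistochemistry, even in symptom-free old survivors. Sick mice can also have transmissible disease with no detectable abnormal PrP. Your blots could miss about half the neurologically affected animals, although the evidence comes from one laboratory.

Record limb and tail weakness before culling. Fix cervical, thoracic and lumbar cord and half of each brain and spleen, freezing the other halves for blots. Immunostain all fixed tissue, and score vacuolation blind against age-matched recipients of uninfected blood.

A positive blot or specific deposits anywhere means infected. Unexplained signs or excess lesions alone mean suspected. An otherwise negative mouse without cord histology is indeterminate.

Calculate efficacy as 1 − (filtered attack rate / unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. If protection shrinks as the definition widens, the filter may be changing how the disease presents in mice it appeared to protect.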